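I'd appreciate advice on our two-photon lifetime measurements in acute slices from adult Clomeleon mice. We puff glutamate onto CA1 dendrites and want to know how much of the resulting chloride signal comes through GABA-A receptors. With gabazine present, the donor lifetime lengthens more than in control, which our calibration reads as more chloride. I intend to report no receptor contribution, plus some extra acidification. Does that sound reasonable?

That report could miss a receptor contribution and mislabel real chloride as acid. Removing inhibition can enlarge glutamate's depolarization, driving more chloride through other pathways.

Equilibrate slices in gluconate saline with approximately 8 mM chloride, then repeat the puffs with and without gabazine. An enhancement that disappears is consistent with influx. Otherwise, examine pH and optics. Track pH regardless, as this saline can change it.

Next, compare gabazine, glutamate and both in current clamp. Greater depolarization means subtraction cannot isolate the receptors' share. Effects in slices are uncertain, so confirm by imaging with voltage held constant.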